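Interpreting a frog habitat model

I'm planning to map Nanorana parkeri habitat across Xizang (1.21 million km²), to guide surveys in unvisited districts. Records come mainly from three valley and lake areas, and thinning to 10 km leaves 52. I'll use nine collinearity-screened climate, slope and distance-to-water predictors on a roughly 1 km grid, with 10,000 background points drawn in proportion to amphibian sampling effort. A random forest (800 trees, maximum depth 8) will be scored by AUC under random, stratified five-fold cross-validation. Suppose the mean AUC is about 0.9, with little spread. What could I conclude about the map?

Random cross-validation tests a model on sites drawn from the same places as its training data. With 52 records mainly in three areas, each fold holds out about ten, nearly all with training neighbours in the same valley or basin. Climate remains similar along valleys well beyond 10 km, so the forest can score highly by recognizing those three settings. Effort-weighted background reduces sampling bias but leaves this dependence, and the small spread is expected when every fold samples the same clusters.

An AUC of 0.9 would therefore show good discrimination in and around the sampled areas, while probably overstating performance in unvisited districts, which is the use you intend. These folds cannot tell you by how much.

Hold out each area in turn, together with its background points and a buffer, and report all three scores, accepting that they will be noisy. Also map where predictors fall outside the training range. Treat distant predictions as survey hypotheses, and visit some low-scoring wetlands too, so that the first field season tests the map.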